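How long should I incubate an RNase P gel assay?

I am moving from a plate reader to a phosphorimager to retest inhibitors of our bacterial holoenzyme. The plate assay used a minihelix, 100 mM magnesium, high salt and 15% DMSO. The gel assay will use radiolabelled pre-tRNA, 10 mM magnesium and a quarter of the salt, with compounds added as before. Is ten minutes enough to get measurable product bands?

At 15% DMSO, you may see little product even without inhibitor. Minihelix cleavage in high magnesium and salt can survive 30%, whereas pre-tRNA-like reactions in leaner buffer may tolerate just 2%, whatever the detector. Incubating longer would leave that inhibition in place. Your exact limit needs measuring, so run time courses at 0, 1, 2, 5 and 15% and compare initial slopes. Stay where the slope matches the solvent-free one. If that restricts dosing, try fresh stocks in PEG 200, testing solubility and tolerance again. Then pick a time within the linear phase.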